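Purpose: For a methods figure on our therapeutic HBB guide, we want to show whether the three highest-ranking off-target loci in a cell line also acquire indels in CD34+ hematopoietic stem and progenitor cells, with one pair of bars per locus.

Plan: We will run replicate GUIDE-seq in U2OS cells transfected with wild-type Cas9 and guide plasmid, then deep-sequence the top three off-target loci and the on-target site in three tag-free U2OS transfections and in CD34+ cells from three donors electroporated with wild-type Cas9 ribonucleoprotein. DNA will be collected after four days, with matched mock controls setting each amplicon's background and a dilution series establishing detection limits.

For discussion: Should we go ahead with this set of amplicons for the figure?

Our figure asks whether three loci nominated in U2OS also acquire indels in CD34+ cells, so choosing the amplicons from the U2OS ranking follows directly from its purpose. That ranking could miss a site cut only in progenitors, or one created by a donor's sequence variant. This would matter for a safety survey, but it does not undermine a comparison at three named loci.

The GUIDE-seq tag marks breaks, but it also takes part in their repair, and its capture varies between sites. Tag counts are therefore an imperfect guide to indel frequency. We avoid that problem by using them only for selection and taking the U2OS bars from separate, tag-free transfections. Electroporation stresses cells, and PCR and sequencing can create apparent indels, particularly in repetitive sequence. Our matched mocks set that background for each amplicon, while the dilution series tells us how much editing an empty bar could conceal.

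The plasmid has a larger consequence, because it keeps supplying Cas9 and guide for days, whereas ribonucleoprotein is cleared much sooner. Longer exposure gives weak sites more opportunity to be cut after the intended site is largely edited. We should therefore expect higher off-target frequencies in U2OS, and we could not attribute that gap to cell type alone. However, our question is whether the sites are edited under the delivery conditions we use in progenitors, and the CD34+ arm tests that directly. Both arms use wild-type Cas9, so there is no difference in enzyme variant to explain away a missing signal.

Failed delivery could also make the progenitors look clean, but the on-target amplicon will reveal that for each donor. Four days should allow most cutting and repair after ribonucleoprotein delivery to finish, with limited time for selection to reshape the population.

We can be confident in going ahead with these three off-target amplicons and the on-target site as planned. We will label each pair of bars with both cell type and delivery method, and show undetected editing as below that amplicon's detection limit.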